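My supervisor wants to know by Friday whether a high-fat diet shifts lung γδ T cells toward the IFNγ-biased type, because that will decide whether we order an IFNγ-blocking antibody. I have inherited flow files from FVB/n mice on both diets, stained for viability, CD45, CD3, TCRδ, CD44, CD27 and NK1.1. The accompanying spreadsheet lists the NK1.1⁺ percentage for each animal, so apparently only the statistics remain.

That column could send us after the wrong cytokine. Although NK1.1 tracks IFNγ-biased γδ cells in C57BL/6J, in FVB/n lung it leans toward CD27⁻, IL-17-biased cells, notably Vγ6⁺ cells. A rise could therefore mean the opposite of what we assume. I will return to the files, calculate CD27⁺ cells as a percentage of live γδ T cells in each mouse without any NK1.1 condition, and compare diets on that. Since CD27 indicates only a bias, I will ask for cytokine staining to confirm any shift before we order.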